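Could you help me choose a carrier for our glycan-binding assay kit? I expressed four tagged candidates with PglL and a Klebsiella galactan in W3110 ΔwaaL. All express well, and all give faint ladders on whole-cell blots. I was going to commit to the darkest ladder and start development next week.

Hold off ranking them, because the host may be limiting all four. W3110 keeps O-antigen genes that can inhibit foreign glycosylation even without WaaL. Quantify ladder/(ladder + unmodified carrier) on unsaturated, background-corrected blots. If that is low, delete wbbH through wbbL, keep wecA, and retest the candidates in both strains with matched plasmids and induction. Yield can rise around tenfold, but some systems may gain nothing or lose an enzyme they need. Then choose the carrier and host that deliver the most purified conjugate sugar per litre.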